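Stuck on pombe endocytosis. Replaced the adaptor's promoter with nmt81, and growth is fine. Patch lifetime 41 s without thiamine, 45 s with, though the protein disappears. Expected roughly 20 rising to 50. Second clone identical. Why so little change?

Your cells look defective before thiamine goes in: 41 s is already twice the expected lifetime, leaving little room to rise. Most likely nmt81, the weakest nmt promoter, makes too little adaptor even when fully on. Growth can tolerate slow endocytosis, and a second clone would share the problem.

Image the parent with the same patch marker beside your strain, in thiamine-free EMM at the same temperature, and compare adaptor levels by blot or qPCR.

If the parent gives about 20 s and your adaptor is low, switch to nmt41, or keep the native promoter and use an auxin degron. First rule out thiamine carryover from YES by growing for a full day or two in EMM. If the adaptor level is normal, suspect any tag added with the promoter, or possibly the loss of native regulation, which a normal qPCR result doesn't exclude. Rescue with an untagged, native-promoter copy would confirm that the construct is responsible.

If the parent also gives about 40 s, look at the imaging. A cool stage, starved or squashed cells and a poorly tolerated marker tag can all slow patches, and early coat markers normally last longer than actin markers.

Check that any rebuilt strain starts near 20 s before depleting it. Since nmt41 leaks more when repressed, recheck protein loss too. If the deletion is viable, it gives you the maximum effect to expect.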